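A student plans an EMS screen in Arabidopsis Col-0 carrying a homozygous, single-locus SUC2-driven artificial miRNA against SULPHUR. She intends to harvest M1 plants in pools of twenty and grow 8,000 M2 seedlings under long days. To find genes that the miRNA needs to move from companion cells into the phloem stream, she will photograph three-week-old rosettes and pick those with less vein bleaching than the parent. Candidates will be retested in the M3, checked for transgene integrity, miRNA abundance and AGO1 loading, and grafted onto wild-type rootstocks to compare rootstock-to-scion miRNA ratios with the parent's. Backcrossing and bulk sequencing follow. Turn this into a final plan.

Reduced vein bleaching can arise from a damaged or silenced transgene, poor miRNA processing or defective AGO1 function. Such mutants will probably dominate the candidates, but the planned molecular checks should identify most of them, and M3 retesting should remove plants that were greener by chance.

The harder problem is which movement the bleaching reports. Two routes could carry the miRNA from companion cells to the tissue that turns pale. It could spread directly into neighboring cells, or enter the sieve elements of mature leaves and be unloaded in growing ones. Anatomy allows both, and it took experimental evidence, still limited, to indicate that the phloem route really does contribute to the halos. That would be a nuisance in a search for strictly local movement factors. Her target, however, is phloem entry itself, so weaker bleaching is a suitable first selection.

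Some greener plants will still have faults in production or local spread. The planned grafts help sort these out, because such plants should send a roughly parental proportion of their miRNA to the rootstock, while export mutants should send less.

The plan can stand. She should screen the 8,000 M2 rosettes against the parent, retest in the M3, check the transgene, abundance and AGO1 loading, and graft. Lines with consistently reduced ratios should then be backcrossed and bulk sequenced.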